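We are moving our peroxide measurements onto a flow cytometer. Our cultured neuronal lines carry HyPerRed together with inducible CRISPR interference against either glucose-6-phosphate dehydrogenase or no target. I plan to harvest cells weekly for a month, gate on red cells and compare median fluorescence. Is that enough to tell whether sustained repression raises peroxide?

A cell's fluorescence reflects peroxide only while its sensor works, and prolonged redox disruption may extinguish sensors beyond ordinary fading. Your gate could therefore discard the most affected cells. This is not established in cultures, so check each line weekly. Gate on live single cells, define background with sensorless cells, and confirm that added peroxide brightens an aliquot. Compare only weeks when every line remains visible and responsive, reporting each dark fraction as unmeasurable. At late harvests, also stain fixed cells for 4-hydroxynonenal to assess lipid damage independently.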